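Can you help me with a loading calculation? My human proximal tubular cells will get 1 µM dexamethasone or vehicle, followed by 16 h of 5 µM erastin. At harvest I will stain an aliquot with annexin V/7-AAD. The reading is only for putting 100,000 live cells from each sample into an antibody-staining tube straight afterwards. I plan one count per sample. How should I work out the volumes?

One count per sample is right. Extra times matter when the question is whether dexamethasone worsens or prevents erastin killing, because in a human tubular line of this kind it increases death over vehicle at 16 h and reduces it at 24 h. You need only the number of live cells in a suspension you are about to use. What those cultures would have done eight hours later cannot alter that number.

Begin by collecting the medium from each well, with its floating cells. Detach the remaining cells gently, combine the two, and spin them down. Handle all samples alike, and resuspend each in a known volume.

Mix well and count total cells per milliliter, living and dead together, with a hemocytometer or an automated counter. If your counter reports only viable cells, change that setting, or you will correct for death twice.

Take the staining aliquot from that same suspension. Stain it in calcium-containing binding buffer, since annexin V needs calcium, and run it promptly. Set the gates with unstained and single-stained controls, excluding debris while retaining dead cells. The live fraction is the proportion negative for both annexin V and 7-AAD.

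Multiply the total concentration by the live fraction to get live cells per milliliter. The volume you need, in milliliters, is 100,000 / (total cells per milliliter × live fraction). Work this out for each sample individually, using the fraction as a decimal.

Keep the suspensions cold and the delay short, so that the count still describes what you pipette. Mix again before dispensing, and bring every tube to the same final volume. Dead cells will travel along with the live ones, so include a viability dye in the antibody panel to gate them out.

Keep your 16 h harvest, take the one reading, and load the tubes from it.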